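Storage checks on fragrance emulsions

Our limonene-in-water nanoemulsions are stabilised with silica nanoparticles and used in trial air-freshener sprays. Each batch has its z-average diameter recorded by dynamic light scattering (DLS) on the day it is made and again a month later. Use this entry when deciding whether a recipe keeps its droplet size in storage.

1. Never pass a recipe on its z-average alone. Slightly soluble oils migrate into larger droplets, and this average can stay flat meanwhile.
2. Run fresh and weekly samples by analytical centrifugation, because it separates sizes before detection.
3. Overlay the volume-weighted distributions, watching width especially. Broadening, growth or a second population beyond replicate scatter indicates coarsening.
4. Compare first and last DLS polydispersities, since a clear rise signals broadening. The evidence comes from a few copolymer-stabilised emulsions, so check whether the two techniques agree for silica.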